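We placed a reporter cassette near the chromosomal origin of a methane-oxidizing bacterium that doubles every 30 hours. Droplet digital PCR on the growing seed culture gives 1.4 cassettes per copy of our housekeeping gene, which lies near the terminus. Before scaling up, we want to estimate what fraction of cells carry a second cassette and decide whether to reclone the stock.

A hasty calculation says that 40% of cells carry two cassettes, yet this ratio could arise with none doing so.

Let x run from origin (0) to terminus (1), with replication time C and doubling time τ. A locus is copied C(1 − x) before replication ends. Because the population grows as 2^(t/τ), that head start makes it 2^[(C/τ)(1 − x)] times as abundant as the terminus. Dividing two loci gives:

cassette/reference = 2^[(C/τ)(x_reference − x_cassette)]

Only C/τ matters, and slow growers may also replicate slowly. A 15-hour replication time would explain your reading, so borrowed fork speeds cannot exclude it.

The exponent vanishes when the positions match. Duplex the cassette with a single-copy gene within 10 kb, outside the homology arms and absent from the vector. Calculate λ = −ln(negative/total droplets) for each, then R = λ_cassette/λ_neighbor.

In replicate wild-type cultures at the same stage, measure neighbor/housekeeping for positional bias and native site/neighbor for the baseline B. Only if R reproducibly exceeds B, estimate the two-copy fraction as R/B − 1, and confirm the structure before recloning.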